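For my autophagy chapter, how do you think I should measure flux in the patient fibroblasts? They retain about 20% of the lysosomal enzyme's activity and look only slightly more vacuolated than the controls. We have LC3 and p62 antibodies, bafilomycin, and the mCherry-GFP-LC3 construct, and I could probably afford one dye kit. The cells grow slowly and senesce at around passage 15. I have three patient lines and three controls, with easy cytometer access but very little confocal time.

I'd make mCherry-GFP-LC3 by flow your main assay, backed by a bafilomycin blot. Flow should pick up a modest defect and needs few cells.

1. Expand and freeze all six lines early. Compare them at matched passages, ideally below 10, because senescence itself alters lysosomes.
2. Introduce the reporter by lentivirus at low multiplicity, subcloning if necessary, and use pools. Extra LC3 might burden weakened lysosomes even if controls tolerate it, so compare vacuolation and p62 in each line with and without the reporter. If it widens the gap between patients and controls, rely on untransduced cells.
3. Compare full medium with 2 to 4 hours in EBSS, each with and without 100 nM bafilomycin. Collect about 10,000 live, reporter-positive cells and take the median mCherry/GFP ratio. Include untransduced cells from every line, since storage material can autofluoresce.
4. Blot untransduced cells under the same conditions for LC3 and p62, using a 15% gel and 0.2 µm PVDF. Higher basal LC3-II with a smaller rise after bafilomycin suggests impaired clearance.
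5. Run three independent experiments, treating donors as your biological replicates.

Spend the dye money on DQ-BSA, which reads lysosomal proteolysis by flow, ideally with a fluorescent dextran control for uptake. Save the confocal for one session of representative puncta.

If transduction is poor or costs too many passages, lead with the blots. With 20% residual activity, basal flux may well be normal, so try longer starvation or several days at confluence before concluding that there is no defect.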